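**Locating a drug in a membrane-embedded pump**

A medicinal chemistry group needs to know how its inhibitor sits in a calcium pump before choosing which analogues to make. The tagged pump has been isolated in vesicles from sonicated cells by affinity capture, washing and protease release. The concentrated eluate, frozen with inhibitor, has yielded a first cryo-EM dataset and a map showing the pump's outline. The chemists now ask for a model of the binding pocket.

A pose fitted to this map could direct synthesis toward contacts that do not exist, because an outline cannot fix a ligand's orientation. Better detail depends on accurate particle alignment, and vesicles purified by affinity alone can give images too noisy for that.

Before collecting more data, prepare fresh vesicles and add gel filtration. In the cold, concentrate the eluate to 0.5 ml, clarify it for 2 minutes at 10,000g, and apply it to Superose 6 Increase 10/300 in elution buffer. Pool the void peak near 8.5–9 ml, concentrate to roughly 30 µl, and vitrify promptly with inhibitor present.

Although the vesicles are not sorted by size, contrast and distribution can improve markedly. The likely reason is that the beads delay small contaminants that collectively cloud the image. A concentrator cannot be trusted to do this, as whatever exceeds its cutoff accumulates too.

Support for the step is narrow, so compare class averages from material taken before and after the column, matching vesicle concentration and ice thickness. Model the inhibitor only when its density and the surrounding side chains are resolved.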